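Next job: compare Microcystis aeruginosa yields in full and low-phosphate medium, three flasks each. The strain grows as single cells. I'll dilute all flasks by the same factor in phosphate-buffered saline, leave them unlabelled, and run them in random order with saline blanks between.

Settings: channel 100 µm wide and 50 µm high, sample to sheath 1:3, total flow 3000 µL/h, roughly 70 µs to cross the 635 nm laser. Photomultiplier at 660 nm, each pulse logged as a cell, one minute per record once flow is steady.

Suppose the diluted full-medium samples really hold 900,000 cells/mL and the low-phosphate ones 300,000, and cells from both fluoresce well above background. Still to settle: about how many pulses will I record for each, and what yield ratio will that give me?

Your sample makes up a quarter of the total flow, which is 750 µL/h or 12.5 µL per minute. Each record therefore contains about 11,250 full-medium cells or 3,750 low-phosphate cells.

If the ratio came out wrong despite clean blanks and random order, I would first suspect two cells crossing the laser together. Blanks cannot reveal that, and it would affect the denser sample more. However, the full-medium cells arrive at about 188 per second, or one every 5.3 ms, against a transit of 70 µs. The chance of a cell overlapping the previous one is only about 1.3%, and at 63 cells per second it is about 0.4%. The transit time is also sensible, since the mean velocity of roughly 0.17 m/s corresponds to a 12 µm detection zone. To lose 10% of the denser sample, you would need about eight times the concentration or pulse width. Even doubling the effective pulse width would lower the ratio by less than 2%.

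The other thing blanks would miss is cells floating or settling before they reach the channel, since phosphate limitation can change their carbohydrate ballast and buoyancy. Single cells this small move at roughly a micrometre per second or less, so they travel a fraction of a millimetre in a few minutes. That is negligible if you mix each sample just before loading.

Expect about 11,100 pulses per minute for full medium and about 3,730 for low phosphate. That gives a full-to-low yield ratio of about 2.97, effectively the true threefold difference in cell number, and your common dilution factor cancels. The bias of about 1% is smaller than the roughly 2% counting noise on a single pair of records, so you can run it as planned.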